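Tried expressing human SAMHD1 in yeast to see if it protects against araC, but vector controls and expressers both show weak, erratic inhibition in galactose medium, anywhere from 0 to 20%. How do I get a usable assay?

Get the vector control reliably sensitive to araC first, because 0 to 20% inhibition leaves no room to see protection. The likeliest problem is that the cells make very little araCTP, the metabolite SAMHD1 hydrolyses. The main bottleneck in budding yeast is the first phosphorylation, so if you haven't already, integrate human deoxycytidine kinase (DCK) and adenosine kinase (ADK) under constitutive promoters such as TEF1 and TDH3. DCK is probably the one that matters for araC. The pair sensitises W303 without an added transporter on defined medium lacking thiamine, adenine, uracil and leucine, so use that and repair any conflicting auxotrophies. Uptake may differ in galactose or other backgrounds, so add human ENT1 if sensitivity stays weak despite confirmed kinase expression. Keep only SAMHD1 under galactose control.

If DCK is already expressed, also suspect a tolerant host, followed by uneven growth or induction. A Pol delta proofreading mutant or rad52 background should widen the window. Pregrow in selective defined medium with 2% raffinose, then give log phase cells 2% galactose for about four hours before adding drug, since coming straight from glucose causes a long, variable lag. Integrated or centromeric SAMHD1 will also vary less than a 2 micron construct.

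The quickest diagnostic is to titrate the vector control in glucose and galactose side by side, using threefold steps from about 1 µM to 1 mM. Resistance in both points to activation, host tolerance or uptake, while sensitivity only in glucose implicates the galactose conditions. Start at an OD600 of about 0.02, follow growth for 24 to 48 hours, and compare growth rates or areas under the curves, because late endpoints let inhibited cultures catch up. Fill the outer wells with medium to limit evaporation.

Once a dose reproducibly gives 70 to 80% inhibition, compare full dose responses for vector, SAMHD1 and a catalytically inactive version such as H206A/D207A, using three independent transformants each and confirming expression by blot. Normalise each to its own drug-free galactose culture, since SAMHD1 also depletes normal dNTPs, which can slow growth or offset protection. You are looking for a higher IC50 with the active enzyme only. If galactose remains erratic or SAMHD1 is toxic, switch to an estradiol-inducible promoter so that you can tune expression in glucose.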